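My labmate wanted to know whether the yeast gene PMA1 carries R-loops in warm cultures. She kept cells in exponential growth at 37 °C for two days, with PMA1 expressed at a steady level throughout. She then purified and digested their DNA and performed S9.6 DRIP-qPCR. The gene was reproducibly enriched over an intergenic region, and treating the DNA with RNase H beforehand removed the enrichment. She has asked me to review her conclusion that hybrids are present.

A hasty verdict would take 37 °C to mean acute heat shock and send her off to repeat a sound experiment. DRIP becomes doubtful when a gene has been switched on within minutes. Hybrids there can escape detection even while a control locus works, probably because they are lost during extraction. That situation calls for fixing the cells and immunoprecipitating tagged RNase H1.

Her cultures, however, had been warm for two days, and PMA1 was transcribed steadily the whole time. There was no sudden induction to catch. The hybrids also plainly survived the preparation, since she recovered them. Stable hybrids at a constitutive gene are just what DRIP is suited to.

She should finish the analysis in the ordinary way, calculating percent input for each biological replicate and plotting PMA1 beside the intergenic region, with and without RNase H treatment. Sensitivity to that treatment supports the interpretation that the antibody pulled down RNA:DNA hybrids. I would approve her conclusion for these growth conditions, with no new strains or crosslinking required.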